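Assays that share a blind spot can agree and both be wrong. A protein may appear to ignore a sugar whether the sugar is tethered to a surface or competing against a known ligand. Neither test sees a separate pocket that buries the tethering position. Detecting it takes a different principle, such as measuring the heat of binding in solution.

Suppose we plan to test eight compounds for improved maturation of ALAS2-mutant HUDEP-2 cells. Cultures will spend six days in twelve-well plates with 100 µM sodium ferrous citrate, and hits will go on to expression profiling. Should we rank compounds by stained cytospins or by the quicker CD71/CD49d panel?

Like the sugar assays, the two markers have one weakness between them: both can fall in heme-deficient, iron-loaded cells that remain immature. Compound effects are untested, but a real rescue might raise both and be rejected. CD49d offers no independent protection. Morphology supplies the different principle, though it is imperfect and needs its own check.

1. Rank compounds on coded May-Grünwald-Giemsa cytospins, using nuclear condensation and cell size.
2. Include 1 mM 5-aminolevulinic acid as a rescue control, looking for more heme, more mature forms and fewer ring sideroblasts.
3. For profiling, avoid marker sorting. Use an earlier wild-type harvest that looks no more mature than the mutant culture being compared.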